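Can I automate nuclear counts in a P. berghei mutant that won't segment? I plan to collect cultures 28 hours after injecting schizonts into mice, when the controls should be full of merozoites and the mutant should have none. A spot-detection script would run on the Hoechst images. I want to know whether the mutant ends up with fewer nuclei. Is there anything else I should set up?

The usual shortcut is to call each Hoechst spot a nucleus, and in unsegmented schizonts that can make a defect look mild when Giemsa makes it look severe. The known case is the pbsip2 conditional knockout, where the share of late schizonts scoring above ten can be over a third by Hoechst and a few percent by Giemsa. Check whether yours behaves that way.

Keep the script, but name its output "Hoechst foci". Smear the same cultures and count "Giemsa nuclei" blind. Use the same bins for both (2–5, 6–10 and over 10), starting with 100 schizonts per stain and condition in each of three independent experiments. Judge the mutant against the control stained the same way.

Better spot detection will not explain a gap. The surplus spots are probably separated chromosome sets within one nucleus, though smears may also undercount tightly packed nuclei. An envelope marker or electron microscopy distinguishes these by showing whether spots share an envelope.

Plot both counts, and hold back any claim about the last nuclear division until you have those envelope images.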